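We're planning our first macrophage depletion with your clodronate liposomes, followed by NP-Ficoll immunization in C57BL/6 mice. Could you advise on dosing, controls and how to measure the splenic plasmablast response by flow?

I'd start with one intravenous dose of 200 µl per 20 to 25 g mouse, assuming the usual 5 mg/ml suspension (check your vial). Bring it to room temperature, invert just before injecting because liposomes settle, and never freeze it.

Give 25 µg NP-Ficoll intravenously in PBS, without adjuvant. For broad depletion, immunize 48 hours after liposomes, accepting that some dendritic cells will also be missing. If your interest is marginal zone and metallophilic macrophages, wait seven days, when they remain absent but monocytes have recovered.

Use five or six age- and sex-matched mice per main group, with these controls:

- Immunized mice given PBS liposomes are your main comparison. Add a plain PBS group if you can, since liposomes themselves can affect phagocytes.
- Two or three unimmunized mice per liposome group set the NP-binding background.
- Two extra mice per liposome group, taken on immunization day, confirm depletion. Stain frozen sections for CD169, SIGN-R1 and F4/80, because these macrophages are poorly recovered in suspension. Check CD21-high CD23-low marginal zone B cells by flow too, as losing them could itself reduce the response.

Harvest on day five, around the plasmablast peak, and stain promptly in the cold because CD138 is easily lost:

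- Stain two to three million cells with Fc block, fixable viability dye, B220, CD19, CD138, TACI and a CD3/F4/80/Ly6G dump.
- Fix, permeabilize and stain with titrated NP-PE, IgM and IgG3, since surface NP staining underestimates plasmablasts.
- Gate live, dump-negative singlets, then CD138+ TACI+ cells, then NP+ cells. Keep the scatter and B220 gates generous, because plasmablasts are large and downregulate B220.

Acquire about a million events and report plasmablasts and total B cells per spleen. Clodronate can shrink the whole B cell pool, even after a week's wait, which can mimic failed priming. This varies between labs, so check your totals first. If they fall, compare NP+ plasmablasts as a percentage of all B cells (including plasmablasts), provided NP-binding frequencies are similar in both unimmunized groups. Freeze serum from baseline and harvest, so an anti-NP IgM and IgG3 ELISA can rescue the experiment if staining disappoints.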